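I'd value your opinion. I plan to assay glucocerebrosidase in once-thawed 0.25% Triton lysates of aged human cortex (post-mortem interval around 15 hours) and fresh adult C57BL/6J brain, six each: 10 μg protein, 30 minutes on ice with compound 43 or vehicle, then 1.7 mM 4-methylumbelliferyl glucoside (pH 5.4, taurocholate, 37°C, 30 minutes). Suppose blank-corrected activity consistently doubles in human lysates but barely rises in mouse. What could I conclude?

My first question is whether the mouse reaction could simply have hit a ceiling. Assuming 100 µL, there is 170 nmol of substrate. At a rough 10 to 100 nmol per hour per milligram, 10 µg of protein uses 0.05 to 0.5 nmol in 30 minutes, well under 1%. Substrate won't run out, and a few micromolar product should read linearly.

Triton is closer to a threshold. At 0.25% it is about 4 mM, against a critical micelle concentration near 0.25 mM. Adding 2 to 10 µL of lysate gives roughly 0.08 to 0.4 mM in the reaction, and possibly more during preincubation. Detergent both stimulates this enzyme and sequesters lipophilic compounds, so loading equal protein in very different volumes could shift the response. Similar lysate concentrations and shared taurocholate make an almost complete loss of effect unlikely, though I'd equalise the volumes with lysis buffer.

Then I consider that species travels with age, brain region and post-mortem delay. The compound might rescue damaged human enzyme, or labile GBA2, better preserved in fresh mouse tissue, might dilute the response. But lysosomal glucocerebrosidase is fairly robust to post-mortem delay and a single thaw, and detergent with taurocholate suppresses GBA2. To shrink a doubling to a 10% rise, unresponsive enzymes would need to supply 90% of the mouse signal, which is implausible here.

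I would conclude that compound 43 increases hydrolysis of this artificial substrate in the human lysates and hardly at all in mouse at the tested dose. An intrinsic species difference is my likeliest explanation, although these samples alone don't prove it. I'd confirm it by titrating the compound against recombinant human and mouse enzymes in identical detergent. Meanwhile I wouldn't rely on wild-type mice to test efficacy, or infer that glucosylceramide clearance rises in living human cells.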